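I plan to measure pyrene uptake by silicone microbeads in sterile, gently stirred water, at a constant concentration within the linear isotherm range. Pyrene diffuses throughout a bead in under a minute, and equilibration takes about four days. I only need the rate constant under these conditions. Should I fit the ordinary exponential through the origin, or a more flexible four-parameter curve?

**Best answer:** Biofilm is the usual objection to a four-day run, but your water is sterile. Pinning a curve's start does invite questions, because a false constraint distorts the remaining parameters. Virologists who wrongly assume equal shares for two reporter colours, for example, undercount the genomes founding an infection.

With plastics, the trouble requires substantial fast uptake while diffusion layers develop inside the polymer, which inflates k in a fit through zero. Your beads even out internally within a minute, yet take days to fill. Transport through the surrounding water therefore sets the pace, giving ordinary first-order uptake.

Use q = qe[1 − exp(−kt)]. Spread your samples across the rise and onto the plateau, and report k with its interval and the stirring speed.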